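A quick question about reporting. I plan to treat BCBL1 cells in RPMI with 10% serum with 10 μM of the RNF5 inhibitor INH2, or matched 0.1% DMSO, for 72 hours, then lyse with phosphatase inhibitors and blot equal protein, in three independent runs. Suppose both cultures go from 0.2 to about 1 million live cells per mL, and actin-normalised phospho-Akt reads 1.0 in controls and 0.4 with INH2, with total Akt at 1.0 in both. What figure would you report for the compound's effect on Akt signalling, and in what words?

A BCBL1 cell in either flask spends three days in serum and divides a little over twice, averaging roughly 31 hours per doubling. As its neighbours multiply, glucose and growth factors decline and lactate builds up. Akt responds to these changes, so unequal crowding could imitate a drug effect. Here, however, both cultures reach the same density, and a million cells per mL is within the normal growth range for this line. Equal live-cell yields and unchanged total Akt also argue against the blot simply reflecting a dying population.

The cell's next disturbance comes at harvest. Once it is washed out of serum and inhibitor, its Akt phosphorylation can change within minutes. To manufacture a drop from 1.0 to 0.4, though, handling would have to affect the treated cells much more than the controls in each run. A prompt, cold, side-by-side harvest makes that unlikely, and the phosphatase inhibitors preserve the state after lysis. The blot should therefore reflect the cells as they were at 72 hours.

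The figure to report is a 60% reduction, since the phospho-Akt to total Akt ratio is 0.4 against 1.0. Suitable wording would be: "In BCBL1 cells, INH2 (10 μM, 72 hours) reduced Akt phosphorylation at [site] by about 60% relative to 0.1% DMSO (mean ± SD, three independent experiments), with no change in total Akt or live-cell yield, consistent with reduced Akt signalling."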